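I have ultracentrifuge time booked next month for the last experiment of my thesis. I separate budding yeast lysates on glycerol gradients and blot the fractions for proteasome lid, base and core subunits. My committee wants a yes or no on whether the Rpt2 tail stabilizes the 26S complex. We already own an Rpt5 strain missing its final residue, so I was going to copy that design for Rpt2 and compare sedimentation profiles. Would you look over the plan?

The customary design drops one residue to displace the terminal carboxylate, but that can leave a tail's contribution hidden. It is enough to make Rpt5 or Rpt3 proteasomes dissociate when exposed to the chaperone Nas6. With Rpt2 it gives no detectable response, so your committee could get a mistaken no.

Take off the entire three-residue HbYX motif instead. The mutant is viable, and you will have enough 26S to work with.

Because weakened complexes can remain intact, lyse in 1 mM ATP and 5 mM magnesium chloride, without ATPγS, and add 0, 0.1 or 1 µM Nas6 before loading. Process wild type and your Rpt5 strain in parallel. Score movement of lid and base out of the 26S fractions relative to each untreated lysate. Anticipate a smaller shift for Rpt2 than for Rpt5, and go toward 10 µM if it is faint.

The Rpt2 pattern rests on qualitative gels and growth assays, so pilot it on a native gel. Report an unchanged profile as no detectable weakening, since docking could still be abnormal.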